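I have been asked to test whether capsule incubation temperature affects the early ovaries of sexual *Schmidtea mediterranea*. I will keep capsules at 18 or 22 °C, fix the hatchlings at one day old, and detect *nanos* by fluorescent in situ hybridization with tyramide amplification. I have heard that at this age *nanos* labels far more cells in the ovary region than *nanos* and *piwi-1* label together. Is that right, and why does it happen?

Yes, it is right. About 60% of the anteroventral *nanos*+ cells in such hatchlings show no detectable *piwi-1*, which marks germ cells and neoblasts. A single probe would give me around 2.5 times the double-positive number. Dorsolaterally, where testes form, the two counts agree.

I am less sure of the reason. The extra cells lack the germline marker *klf4l* too, and the likeliest reading is that they don't belong to the germline. They might be somatic cells, perhaps neurons of the brain next door. Some might instead be young germ cells with *piwi-1* below my detection limit, or the *nanos* signal might be nonspecific.

The job therefore needs these steps.

1. I will stain several day-old hatchlings from each temperature for both *nanos* and *piwi-1*, using the protocol intended for the main experiment.
2. I will look for clear *piwi-1* in neoblasts at the depth of the ovary region. Without it, I can't tell a negative cell from a failed stain.
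3. I will collect confocal stacks, judge each channel independently, and divide the anteroventral double positives by all anteroventral *nanos*+ cells.
4. If many cells lack *piwi-1*, I will try the double-positive count as my main measure and record *nanos*-only cells as unidentified. This choice changes the numbers most, and keeping both tallies lets me reinterpret them later.
5. I won't use *klf4l* as a replacement or a required third marker, since I would lose nearly half of the female double positives.
6. Should the identity of the extras become important, I will add a pan-neuronal marker and a second, nonoverlapping *nanos* probe.
7. Should anyone want older *nanos*-only counts included, I can try multiplying them by the coexpressing fraction. That fraction may shift with staining sensitivity, so it must come from the same age and protocol.

I will prepare both probes and report two tallies at each temperature.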